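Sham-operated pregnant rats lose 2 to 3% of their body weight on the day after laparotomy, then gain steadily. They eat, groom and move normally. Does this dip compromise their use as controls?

No. A 2 to 3% loss on the day after laparotomy is expected, and reflects briefly reduced food and water intake, lower gut contents and the effects of anesthesia. Buprenorphine can contribute by suppressing appetite. With steady gain afterward and normal behavior, these are good controls. The operated group undergoes the same surgical stress, which is exactly what the shams are there to account for.

A few routine habits will keep the comparison sound:

1. Match the groups for gestational day, anesthesia duration, incision, tissue handling, fluids and analgesia. Don't reduce pain relief to avoid the dip, since pain also suppresses eating.

2. Weigh at the same time each day, using the preoperative weight as the baseline. Most dams regain it within two or three days.

3. Give both groups the same supportive care. Warmth during recovery, about 10 ml/kg of warm subcutaneous saline and moistened chow on the cage floor are typical.

4. Record litter size, resorptions and fetal weights at the end. Maternal weight minus the gravid uterus is also useful, because it separates the dam's own condition from the growth of her litter.

Look more closely at an individual only if she keeps losing beyond 48 hours, approaches a 10% loss or your protocol's limit, or shows hunching, wound problems or vaginal bleeding. Those would warrant a veterinary check.

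You would need an additional unoperated group only if you wanted to measure the effect of surgery itself, for example on inflammatory or stress markers in the first day or two. Otherwise, keep all these animals in the analysis, note the transient loss in your methods, and carry on as planned.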